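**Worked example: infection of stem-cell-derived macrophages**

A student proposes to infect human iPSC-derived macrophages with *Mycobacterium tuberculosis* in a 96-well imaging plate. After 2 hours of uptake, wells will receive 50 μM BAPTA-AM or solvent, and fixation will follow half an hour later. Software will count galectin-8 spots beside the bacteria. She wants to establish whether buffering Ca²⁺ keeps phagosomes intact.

As designed, the assay will make BAPTA-AM look protective. In these macrophages, the chosen dose prevents galectin-8 recruitment, but phagosomes continue to be damaged and to acquire galectin-3.

The student should stain every well for both proteins and, above all, have the software identify damaged compartments from the galectin-3 channel. The same rule must apply to solvent wells, with no requirement for a galectin-8 signal. Galectin-8 belongs in a separate output column as a Ca²⁺-dependent response, because a summed score would reintroduce the error.

Spare wells can hold two controls: the damage-deficient ΔRD1 strain, and 50 μM EGTA-AM, a slower chelator that permits galectin-8 recruitment. If both galectins fall, or galectin-3 spots are too few to score, she will need a direct leakage measurement, trying preloaded dextran release first.

Galectin-3 overlooks some damaged phagosomes, and its abundance is not a validated measure of how much they leak. She should use it to judge whether damage continues, and record every phagosome bearing galectin-3 alone as damaged.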